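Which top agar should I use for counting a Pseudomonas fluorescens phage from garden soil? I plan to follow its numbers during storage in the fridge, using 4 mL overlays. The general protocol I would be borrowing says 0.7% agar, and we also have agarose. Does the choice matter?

It may well matter. For T5-like phages on E. coli in thick layers, conventional top agar cuts titers two- to fourfold relative to 0.3% agar. If your phage responds similarly in 4 mL, the borrowed recipe will undercount it.

Plate one dilution series in triplicate in 0.7%, 0.3% and 0.2% agar and in 0.3% agarose, keeping host, volume and incubation identical. Look for the highest count and where softening stops helping. Keep 0.7% if it matches that count with readable plaques. Otherwise use 0.3% agar throughout, unless another overlay beats it.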